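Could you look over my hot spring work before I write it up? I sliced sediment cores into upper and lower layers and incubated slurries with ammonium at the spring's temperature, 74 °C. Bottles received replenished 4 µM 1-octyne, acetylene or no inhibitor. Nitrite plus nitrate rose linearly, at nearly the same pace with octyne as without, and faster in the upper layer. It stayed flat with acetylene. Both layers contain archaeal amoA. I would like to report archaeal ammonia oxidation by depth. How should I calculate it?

You can read the octyne-resistant rate as archaeal in the usual way.

That reading goes wrong when ammonia-oxidizing bacteria continue working despite the inhibitor. In sediment at ordinary temperatures, their leftover activity can be credited to archaea, and uneven inhibition can even create a depth trend. Your bottles, however, were held at 74 °C. That is well above the growth range of known bacterial ammonia oxidizers, including comammox, while some archaeal ones thrive there. There is no plausible bacterial activity for octyne to miss.

I would proceed as follows.

1. Fit a slope to nitrite plus nitrate against time for each bottle. Keep using the sum, because nitrite may accumulate at this temperature.
2. Subtract the matching acetylene slope and normalize to dry sediment mass.
3. Report the octyne rate as archaeal, with the uninhibited rate beside it.
4. Compare layers using independent cores as replicates, and give confidence intervals.

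You can describe the upper layer's faster rate as greater potential archaeal activity, since you supplied ammonium. You do not need an inhibition model.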